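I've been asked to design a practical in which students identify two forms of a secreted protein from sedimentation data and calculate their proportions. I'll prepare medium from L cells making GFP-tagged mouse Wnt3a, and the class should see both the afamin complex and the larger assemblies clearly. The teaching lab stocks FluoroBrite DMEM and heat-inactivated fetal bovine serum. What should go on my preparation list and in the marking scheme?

I should order unheated serum for the class cultures. Serum treated at 56 °C shrinks the afamin peak and leaves mostly large assemblies, so our stock would weaken one of the two features students must find. Titrating purified human afamin into the cultures also works, but a new bottle of serum is simpler.

I'll condition medium with 8% serum, including a flask of nonexpressing cells. Both samples will run at 42,000 rpm and 20 °C with fluorescence detection, unconcentrated and free of detergent. I'll measure viscosity and density so students can convert their c(s) distributions to s20,w.

The marking scheme should place the afamin complex near 7.0 S, with roughly a third of the total area, and the assemblies from about 9.6 S, with roughly half. I'll take the exact answers from our own run. Students earn a mark for recognizing 4.2 S as background, and lose one for calling the assemblies inactive, since that material signals.

I'll write "unheated serum" on the technician's sheet so next year's class gets both peaks too.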